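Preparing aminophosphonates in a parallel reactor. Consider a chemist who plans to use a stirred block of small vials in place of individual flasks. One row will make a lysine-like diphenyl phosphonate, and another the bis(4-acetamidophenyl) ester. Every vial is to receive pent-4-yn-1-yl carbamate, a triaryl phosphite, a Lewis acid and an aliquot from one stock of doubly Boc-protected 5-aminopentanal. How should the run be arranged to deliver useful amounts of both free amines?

The most important choice is the shared aldehyde, since it limits every vial at once. Doubly Boc-protected 5-aminopentanal affords 5% or less in the Lewis acid-catalysed Birum-Oleksyszyn condensation. Loss of one Boc group to the catalyst is a possible explanation, but it has not been demonstrated. The practical answer is to make the stock from 5-azidopentanal, which furnishes either ester in about 60–70% yield, and to reveal the amine at the end.

Organic azides of low molecular weight can explode. The total quantity across the block must stay small, the apparatus belongs behind a shield, and neither azide intermediate may ever be distilled.

Begin outside the block by heating 5-bromopentan-1-ol and sodium azide in water for 18 hours at 80 °C. Take the product into ether and wash it free of inorganic azide, which must be gone before dichloromethane, acid or copper is introduced. Convert the alcohol to the aldehyde with Dess-Martin periodinane in dichloromethane, allowing 4 hours as the mixture warms from 0 °C to room temperature.

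Next, divide the aldehyde among the vials and add the carbamate and the appropriate phosphite. The rows need different conditions. Use catalytic copper(II) triflate in dichloromethane for the diphenyl row, and boron trifluoride etherate in acetonitrile for the bis(4-acetamidophenyl) row. Stir for 16 hours at room temperature, then isolate the azido phosphonates.

The amine is released by Staudinger reduction. Polymer-supported triphenylphosphine is convenient for parallel work because the spent reagent can be filtered off. Agitate the phosphonate with the resin in THF for 72 hours at room temperature, and provide water so that the intermediate iminophosphorane hydrolyses to the amine.

Carry out this reduction first on one small sample from each row. When NMR and mass spectra confirm that the alkyne and both aryl esters are retained, reduce the remaining material and filter each vial to collect its amine.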